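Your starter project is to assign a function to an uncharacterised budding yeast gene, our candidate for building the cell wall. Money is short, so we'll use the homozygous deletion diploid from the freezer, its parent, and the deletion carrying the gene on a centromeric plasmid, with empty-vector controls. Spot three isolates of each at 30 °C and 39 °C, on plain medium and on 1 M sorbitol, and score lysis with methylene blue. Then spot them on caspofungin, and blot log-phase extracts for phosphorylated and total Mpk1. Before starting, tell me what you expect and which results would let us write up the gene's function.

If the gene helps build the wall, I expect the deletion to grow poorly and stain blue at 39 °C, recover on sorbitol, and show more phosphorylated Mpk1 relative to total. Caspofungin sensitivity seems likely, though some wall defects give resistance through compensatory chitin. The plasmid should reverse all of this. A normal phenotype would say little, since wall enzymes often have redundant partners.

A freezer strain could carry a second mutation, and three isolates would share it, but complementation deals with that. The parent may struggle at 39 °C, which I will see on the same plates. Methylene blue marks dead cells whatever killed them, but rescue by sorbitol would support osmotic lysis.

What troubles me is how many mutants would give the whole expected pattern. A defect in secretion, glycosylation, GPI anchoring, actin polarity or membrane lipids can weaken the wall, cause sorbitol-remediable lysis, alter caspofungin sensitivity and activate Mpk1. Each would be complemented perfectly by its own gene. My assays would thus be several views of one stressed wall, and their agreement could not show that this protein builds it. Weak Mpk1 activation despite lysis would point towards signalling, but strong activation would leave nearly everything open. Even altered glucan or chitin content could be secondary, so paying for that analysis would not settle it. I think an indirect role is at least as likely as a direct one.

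Every alternative I have listed still weakens the wall, so I should ask what else sorbitol could be correcting. It reduces the pressure difference across the wall, which would also save a cell whose wall was sound but whose turgor was excessive. Glycerol is yeast's main adjustable osmolyte, making overproduction or failed export a possibility worth testing. Such a cell might activate Mpk1 to reinforce its wall and suffer when caspofungin prevents that.

I would do the planned assays and describe a complemented positive result as wall stress of unresolved cause. I would then measure intracellular glycerol and follow Zymolyase digestion in the deletion, parent and complemented strain. Rapid digestion with ordinary glycerol would support a role in maintaining the wall. Resistance with excess glycerol would suggest that we had the wall's condition backwards and should pursue osmotic regulation. Because remodelling can also make defective walls resistant, I would require both measurements to agree before naming either process in a paper.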